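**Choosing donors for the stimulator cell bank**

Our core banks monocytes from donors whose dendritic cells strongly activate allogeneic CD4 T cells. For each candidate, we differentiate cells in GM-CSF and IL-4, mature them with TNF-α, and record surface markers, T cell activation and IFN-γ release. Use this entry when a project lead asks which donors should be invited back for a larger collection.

1. Check how existing samples were matured. IL-4 left alongside TNF-α weakens T cell stimulation and can cut IFN-γ by half or more. The penalty varies by donor and could distort the ranking, so repeat affected runs.
2. Collect attached and floating immature cells, centrifuge, and wash three times in large volumes of cytokine-free RPMI. This step matters most, because even 1 ng/mL IL-4 lowers CCR7.
3. Replate for 48 hours in RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Omit IL-4, as the cells keep their identity and viability without it over this period.
4. On each donor's first run, include an immature sample and one matured with IL-4. The supporting evidence comes from a single laboratory and needs local confirmation.
5. Verify identity with CD1a and DC-SIGN, then read CCR7 and CD25 together with CD83, which can appear on incompletely matured cells.
6. Rank donors using the washed, IL-4-free cultures, keeping responders and cell ratios constant so that scores are comparable. Recall those who are consistently strong.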